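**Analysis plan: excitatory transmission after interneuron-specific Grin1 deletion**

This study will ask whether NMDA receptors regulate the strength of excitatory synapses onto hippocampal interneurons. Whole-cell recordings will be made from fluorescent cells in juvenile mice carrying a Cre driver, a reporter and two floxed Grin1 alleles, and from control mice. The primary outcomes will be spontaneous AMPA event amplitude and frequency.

Labeling does not guarantee loss: about half of labeled CA1 neurogliaform cells in juvenile Htr3A-Cre mutants retain NMDA/AMPA ratios above 1. Rates for our cross need checking.

We will first measure ratios in about 15 labeled cells from several mutants, taking the lower limit of age- and lineage-matched controls as the cutoff and confirming loss from absolute NMDA currents. Labeled cells will be pooled only if nearly all lack NMDA current. Otherwise, we will classify every cell and compare those below the cutoff separately with escapers, reporter-negative cells and wild-type cells.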